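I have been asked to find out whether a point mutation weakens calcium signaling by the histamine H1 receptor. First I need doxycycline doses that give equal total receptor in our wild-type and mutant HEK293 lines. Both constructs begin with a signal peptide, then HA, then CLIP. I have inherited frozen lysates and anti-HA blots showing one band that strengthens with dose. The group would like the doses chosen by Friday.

Matching those bands could leave me with very unequal amounts of receptor, and I would blame the signaling difference on the mutation. With this tag arrangement, anti-HA may see only immature receptor and overlook the larger, N-glycosylated pool, despite denaturation. A mutant that matures poorly would look abundant, so I would underinduce it.

I will rerun the lysates with anti-SNAP antiserum that cross-reacts with CLIP. I also need parental cells, uninduced cells and each line induced in the continuous presence of about 6 µM tunicamycin. On that blot, the mature band is the slower one that tunicamycin replaces with a faster one. Neither should appear in the parental lane.

After subtracting background, I will choose doses that equalize (mature + immature) / loading signal. I will also record mature / (mature + immature) and label cells with an impermeant CLIP substrate, since equal totals need not mean equal surface receptor.

The warning comes from a single construct, and ours may be unaffected. I will trust the old blots only if both antibodies give matching patterns on the same lysates.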